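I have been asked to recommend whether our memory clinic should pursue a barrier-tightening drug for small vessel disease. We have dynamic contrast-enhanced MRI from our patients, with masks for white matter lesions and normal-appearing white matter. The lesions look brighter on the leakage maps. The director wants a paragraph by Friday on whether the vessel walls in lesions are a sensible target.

The drug would act on permeability, but these maps show the Patlak slope, PS, which is roughly permeability times vessel surface. Extra surface alone could brighten them.

I will remove cerebrospinal fluid from the masks, then extract PS and the intercept, plasma volume (vp), from each region's averaged curve. After plotting one against the other, I will fit `mmrm(PS ~ region + vp + us(region | id), data = d)` and repeat it without vp. My paragraph needs regional vp, its effect and both lesion contrasts with confidence intervals.

If the excess survives adjustment, I can say it suggests leakier walls, though it falls short of proof. If it vanishes, I cannot dismiss the drug on that basis. Lesions can have fewer, wider vessels holding more plasma per unit surface, so adjusting for volume could conceal a real permeability increase. I would then recommend vessel architecture imaging and divide PS by its surface estimate.

Labs disagree on whether vp is raised or lowered in lesions and their rims, so I must check our own direction before writing anything.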